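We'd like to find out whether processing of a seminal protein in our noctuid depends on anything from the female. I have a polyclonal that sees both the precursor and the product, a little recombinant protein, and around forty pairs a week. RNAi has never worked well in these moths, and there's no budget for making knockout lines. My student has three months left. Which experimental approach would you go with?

I'd blot spermatophores formed outside the female. Ease pairs apart five minutes into mating, let the male finish his spermatophore, then collect and snap freeze it. Spodoptera exigua males do this, but yours may not, so pilot it for a week.

Blot these beside virgin male glands, virgin bursae and bursae collected during mating and 0, 1 and 4 hours afterwards. Correctly sized product in external spermatophores points to a male protease, though brief coupling could leave female traces.

If the pilot fails, cleavage is absent, or you want to test whether she speeds it up, incubate secretion from the whole male tract alone, with virgin bursal extract, and with boiled extract, at rearing temperature for up to four hours. Include female extract alone, omit protease inhibitors, and run three independent pools of about five animals.

Product appearing only, or faster, with unboiled extract indicates a female contribution. Follow up with inhibitor classes, saving the recombinant for confirmation. If nothing cleaves, vary the pH and try mated bursal extract, remembering that it contains male material too.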